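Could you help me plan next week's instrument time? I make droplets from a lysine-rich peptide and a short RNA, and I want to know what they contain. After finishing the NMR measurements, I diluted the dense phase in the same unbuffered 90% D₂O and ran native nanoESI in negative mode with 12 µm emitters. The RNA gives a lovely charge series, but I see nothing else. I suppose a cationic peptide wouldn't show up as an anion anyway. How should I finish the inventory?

Start by making the same sample in H₂O. Basic peptides can give strong negative ions, but D₂O can nearly erase peptide and protein signals in that polarity, apparently by spreading them over many sodium adducts. RNA, neutral polysaccharides and extremely acidic proteins are largely spared, so your lovely RNA series offers no reassurance.

1. Prepare aliquots in H₂O and about 10, 25, 50 and 90% D₂O, holding concentration and emitter size constant.
2. Acquire both polarities from each emitter without retuning, and run replicates.
3. For each component, divide the strongest peak's signal-to-noise in H₂O by that in D₂O. A much greater loss in negative mode, with accumulating adducts about 21/z or 22/z apart, implicates the solvent.
4. Try recovering the peptide with roughly 1 µm emitters. Ammonium acetate or in-source activation near 100 V also helps, although activation can break complexes. Expect partial recovery.

Build your inventory from both solvents and both polarities. Peptide can mask RNA in H₂O, so get their proportions from quantitative NMR.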